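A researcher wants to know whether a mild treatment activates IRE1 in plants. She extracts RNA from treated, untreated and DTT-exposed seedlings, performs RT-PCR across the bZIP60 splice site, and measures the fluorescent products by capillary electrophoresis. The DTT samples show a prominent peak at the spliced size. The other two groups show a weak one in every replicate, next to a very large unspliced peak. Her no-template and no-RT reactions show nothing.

Question 1. Do the weak peaks demonstrate splicing, and what should she add to find out?

Answer. They do not. Unspliced bZIP60 can itself yield a small, repeatable PCR product of the spliced size, probably owing to its double hairpin. Her negative controls contain no amplifiable unspliced template and so cannot show this. The error is minor after DTT but could explain all of a weak peak.

The essential addition is genomic DNA, in which nothing is spliced. She should amplify replicates at about the samples' unspliced input, with the same primers, polymerase and cycling, and load them on the same run. If available, cDNA from an IRE1 double mutant also accounts for artifacts of reverse transcription.

Question 2. How should she turn the peaks into numbers?

Answer. She first tests template dilutions for linearity of both peaks. If the unspliced signal saturates whenever the spliced one is measurable, percentages will be too high. She then dilutes in vitro transcribed spliced RNA, beginning with roughly 1 to 1,000 copies, treats it like the samples, and fits peak area against copies in the linear range. Spliced copies per microgram are N × D / m − B. N is the copy number read from the curve, D is the cDNA dilution factor, m is input RNA in micrograms, and B is the genomic signal in the same units as the result.

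If both peaks are linear, she divides spliced by total molar signal to get f for each sample and b for genomic DNA, splitting any slower, probable heteroduplex peak equally between the forms. Percent spliced is 100 × (f − b) / (1 − b).

Question 3. When may she call a sample positive?

Answer. Its uncorrected value must exceed a threshold such as the background mean plus three standard deviations. DTT samples should clear this easily, and the mutant should correct to about zero. Anything lower is "no splicing detected above background," which does not prove that IRE1 is inactive.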